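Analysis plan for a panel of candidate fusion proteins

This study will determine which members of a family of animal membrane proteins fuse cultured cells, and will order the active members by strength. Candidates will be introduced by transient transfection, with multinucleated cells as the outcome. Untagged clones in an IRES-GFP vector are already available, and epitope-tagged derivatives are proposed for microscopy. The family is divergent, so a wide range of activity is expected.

Primary calls and rankings will come from untagged coding sequences expressed alone in a common backbone. The existing clones cannot establish inactivity, because their downstream cassette may mask weak fusion even in fluorescent cells. Any negative obtained with them will be retested without the cassette before tagging begins.

Every cell line, including 293T, will receive empty vector and a known fusogen, with GFP plasmid in parallel wells. Negatives will be excluded wherever the known fusogen fails.

Syncytia will be identified by nuclear and F-actin staining and graded by frequency and size. Diameter will be the mean of two measurements, taken for at least 30 syncytia across four wells. Constructs will be compared by Kruskal-Wallis and Dunn's tests.

Because the frequency of masking in this family is unknown, each reporter or tagged construct will be checked against its own plain version at 18 and 48 hours. Reproducible disagreement will be reported as fusogenic activity with construct-dependent detection. Failure in all formats will be reported as no detectable fusion under these conditions, prompting expression and surface delivery assays.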